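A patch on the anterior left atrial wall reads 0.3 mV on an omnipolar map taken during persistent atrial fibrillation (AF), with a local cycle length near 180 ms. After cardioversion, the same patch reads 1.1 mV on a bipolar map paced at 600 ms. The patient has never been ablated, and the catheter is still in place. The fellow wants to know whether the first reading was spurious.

The cycle length more than tripled between readings. Tissue given less recovery time can conduct poorly and produce smaller signals, so the voltage gap has two components:

V600 − VAF = (V600 − V250) + (V250 − VAF).

The first bracket isolates rate, and finding it requires another map. Repeat the bipolar acquisition at 250 ms, changing nothing else, with 1:1 capture and stable blood pressure. A fixed zone would have stayed low at 600 ms. This patch is functional if it now falls below 0.5 mV, as most such patches should, and otherwise unconfirmed.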